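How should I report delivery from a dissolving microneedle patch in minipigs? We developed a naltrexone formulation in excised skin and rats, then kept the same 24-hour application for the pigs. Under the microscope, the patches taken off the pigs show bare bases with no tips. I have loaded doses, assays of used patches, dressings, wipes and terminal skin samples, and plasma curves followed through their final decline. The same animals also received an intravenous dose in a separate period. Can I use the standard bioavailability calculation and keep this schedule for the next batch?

Yes, the standard calculation applies, and you can keep the schedule.

Carrying a rat schedule into minipigs causes trouble when tips hydrate so slowly that they are still attached at removal. That is chiefly a concern for tips packed with poorly soluble drug, which can take days in living pig skin and get pulled out with the backing. Your patches came off living minipigs without their tips. Separation was already complete in the species that matters, so you have no reason to add longer-wear groups.

Proceed as follows.

1. Calculate the area under the plasma concentration curve (AUC) for each animal and route by the trapezoidal method. Start the patch curve at application so that it includes absorption during wear.
2. Extend each area to infinity by adding the last measurable concentration divided by the terminal rate constant. Check that this addition is a small part of the total, conventionally under 20%.
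3. Calculate the absorbed fraction for each pig as F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose). Use matching dose units. This assumes that clearance is independent of dose and similar in both periods.
4. Multiply F by the loaded dose to obtain the amount absorbed. If you also want the absorption rate over time, deconvolve the patch curve against the intravenous curve.
5. Add up the drug on the patch, dressing and wipes, and subtract it from the load. This is an upper bound, which the absorbed amount should not exceed beyond experimental error.
6. List drug found in application-site skin separately, because it was deposited but not absorbed.
7. Report individual values with their mean and spread, along with the wear time, dressing and application site.

Provided the skin tolerated it, use 24 hours again for the next batch of the same patch.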